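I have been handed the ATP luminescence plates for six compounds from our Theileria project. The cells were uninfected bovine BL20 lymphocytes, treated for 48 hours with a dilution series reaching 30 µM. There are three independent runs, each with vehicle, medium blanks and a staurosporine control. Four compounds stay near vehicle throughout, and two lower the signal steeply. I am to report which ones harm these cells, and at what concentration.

My first thought is whether a flat signal could hide anything relevant. It can when the viability of Theileria-transformed cells stands in for parasite survival, because parasite load may drop substantially while the host keeps dividing. Calling a compound inactive against the parasite would require counting parasites.

These BL20 cells are uninfected, though, and my question concerns the cells that produce the signal. A viability assay suits that question, so I will analyse the plates as usual.

I will subtract the medium blank, divide by the blank-corrected vehicle mean on each plate, and multiply by 100. After checking that staurosporine worked and the runs agree, I will fit four-parameter logistic curves for the two compounds that lower the signal. For each, I will report the concentration giving 50% of the vehicle signal, with its spread across runs, provided the data cross that level.

The other four go down as causing no detectable loss of BL20 viability up to 30 µM at 48 hours. These plates are enough to finish the report.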